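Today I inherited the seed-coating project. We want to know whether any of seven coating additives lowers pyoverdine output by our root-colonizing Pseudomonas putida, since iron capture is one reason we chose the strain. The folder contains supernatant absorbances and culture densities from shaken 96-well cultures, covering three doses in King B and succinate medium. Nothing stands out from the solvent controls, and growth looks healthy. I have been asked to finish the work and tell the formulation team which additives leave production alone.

My first thought is to clear all seven, but what has actually been varied? The dose and medium changed, while the vessel never did. Pyoverdine output depends partly on oxygen supply, and shaking does not guarantee enough in a well. Controls that are already producing poorly could disguise an additive that would remove a quarter, or even most, of the output elsewhere. More plates would share that weakness, so I need flasks.

I will use 10 mL of succinate medium in 100 mL Erlenmeyers at about 180 rpm. The shallow fill is the part I must not compromise. Since flat data cannot identify likely responders, every additive goes in, at its highest screened dose with normal growth.

I will start plates from the same inocula, matching medium, solvent and temperature. Each vessel type gets solvent controls and at least three biological replicates. They may grow at different rates, so growth curves will tell me when to harvest at equivalent phases.

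For each culture, I will take blank-corrected supernatant A405 and divide by OD600. I need additive-only blanks because undissolved material scatters light. Then R is the treated value divided by the control value from the same format, and percent reduction is 100 × (1 − R). I will put confidence intervals on R and compare formats. I will also compare the controls, since lower output in wells would suggest that the plate is limiting.

An additive gets "no substantial effect under these conditions" only if both intervals exclude a meaningful change. If the formats disagree, the team gets both results and a dose response in whichever responded.

The evidence for this problem comes from another species and is thin, so I cannot predict the outcome. Nor would a difference prove an oxygen effect, given mixing, dispersal and sorption to plastic. For that I would vary fill volume in identical flasks and ideally measure dissolved oxygen.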